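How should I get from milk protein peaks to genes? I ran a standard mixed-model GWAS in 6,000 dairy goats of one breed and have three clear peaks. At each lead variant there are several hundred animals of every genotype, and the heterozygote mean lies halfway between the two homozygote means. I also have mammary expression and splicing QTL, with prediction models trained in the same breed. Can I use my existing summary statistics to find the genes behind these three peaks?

Best answer: The usual approach feeds additive statistics into S-PrediXcan and colocalization, and its flaw is that it weakens loci that affect only homozygotes. A fully recessive allele at frequency 0.2 keeps about a third of its chi-square signal. For such loci you would test both recessive codings and pass on the better one per variant, even with dosage-trained models.

Your heterozygotes, however, sit halfway between well-populated homozygote classes. These three loci act additively, so recoding would gain nothing. Use the statistics you have.

Align effect alleles with the prediction models, then run S-PrediXcan for expression and splicing. It computes Z = Σ w·z·σ(variant)/σ(prediction), where w is the dosage weight, z the GWAS z-score and σ a standard deviation. Apply separate Bonferroni thresholds to genes and intron clusters. Run coloc.abf around peaks with P < 5×10⁻⁸, using windows that match your breed's linkage disequilibrium, and keep significant genes with PP.H4 above 0.8. Finally, condition on each best colocalized variant and check that its peak disappears.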